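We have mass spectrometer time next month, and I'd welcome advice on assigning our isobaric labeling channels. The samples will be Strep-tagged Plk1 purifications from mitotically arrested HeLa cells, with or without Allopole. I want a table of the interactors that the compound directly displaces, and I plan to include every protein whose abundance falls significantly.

Give half your channels to replicate purifications of Plk1 F559D, an Allopole-resistant bait, split between compound and vehicle. Without them, your table could mix displaced proteins with proteins lost for other reasons. In co-immunoprecipitations from arrested HeLa, resistance doesn't prevent phosphorylated BubR1, Bub1 and Cdc25C from falling by something like a third to over half. A different detector cannot tell you why less protein reached the beads.

The picture varies from lab to lab, so let your own channels show which partners are affected. Divide each interactor's intensity by that of Plk1, then calculate the treated-to-vehicle ratio separately for each bait. Flag consistent decreases on F559D as indirect or off-target effects.

If your usual reference partners get flagged, look first at phosphorylated PBIP1 and see whether it decreases only on wild type. Even then, it may have lost the docking phosphate that Plk1 supplies.

Title the table "Proteins with reduced association." Call an interaction directly blocked once Allopole-A, the active species, inhibits binding of its phosphopeptide to purified polo-box domain.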